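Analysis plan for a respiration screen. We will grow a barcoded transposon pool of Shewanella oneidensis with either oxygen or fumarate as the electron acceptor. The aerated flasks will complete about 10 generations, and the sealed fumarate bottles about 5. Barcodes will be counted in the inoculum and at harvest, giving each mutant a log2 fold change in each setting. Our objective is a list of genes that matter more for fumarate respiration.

We will add an aerobic harvest at 5 generations and use it for the primary comparison. The alternative, dividing fold changes by generations, assumes that depletion accumulates proportionally. That assumption fails between 7- and 14-generation conditions in a pooled Streptococcus pneumoniae CRISPRi library. It is unsettled for transposon pools, but the same behavior here would put false respiration genes on our list.

If only the original harvests are usable, we will plot each mutant's 10-generation value against its 5-generation value, marking nearly absent barcodes. A straight line with slope near two will justify division. If it bends only among the marked barcodes, we will report those as bounds and scale the others.

Any other pattern will prompt a single-medium culture sampled at both durations with identical handling. Should the mismatch disappear, we will preserve it as a suspected medium or handling effect. Should it remain, we will repeat the screen with equal generations and select genes from that repeat.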